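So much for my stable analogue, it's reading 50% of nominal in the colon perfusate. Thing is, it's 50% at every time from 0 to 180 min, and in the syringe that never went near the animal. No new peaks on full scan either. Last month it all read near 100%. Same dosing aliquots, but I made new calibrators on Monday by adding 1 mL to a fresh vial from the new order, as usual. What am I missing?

My bet is that the new vial held twice as much peptide, so your usual 1 mL made the calibrators twice as concentrated. That would halve every result, including the syringe, and a flat time course suggests your analogue is still stable.

Compare the old and new labels and certificates for fill mass and net peptide content. Then inject old and new calibrators together, or compare last month's raw responses. Roughly double the response from the new ones confirms the mismatch.

If the paperwork matches, suspect an overfill or a dilution slip on Monday. Remake the dilutions and check the stock by A280 if it contains tryptophan or tyrosine, otherwise by amino acid analysis. Once you know the true concentration, you can reprocess the data without repeating the perfusions.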